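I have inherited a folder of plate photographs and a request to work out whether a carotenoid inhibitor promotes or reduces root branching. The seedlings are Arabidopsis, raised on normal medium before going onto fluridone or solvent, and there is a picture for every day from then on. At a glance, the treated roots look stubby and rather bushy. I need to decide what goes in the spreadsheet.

I am tempted to blame the bushiness on shortness and check totals, or just new growth. Either could mislead me. Fluridone induces extra laterals on existing root, seemingly through temporarily raised auxin, while later growth branches less. Totals can balance out, and new growth shows only the loss. So I will take each tip's starting position as a dividing line and enter daily counts and lengths for both sides. Around days three to four, I will compare like sides between treatments. If the older side carries more laterals, the promotion is real.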